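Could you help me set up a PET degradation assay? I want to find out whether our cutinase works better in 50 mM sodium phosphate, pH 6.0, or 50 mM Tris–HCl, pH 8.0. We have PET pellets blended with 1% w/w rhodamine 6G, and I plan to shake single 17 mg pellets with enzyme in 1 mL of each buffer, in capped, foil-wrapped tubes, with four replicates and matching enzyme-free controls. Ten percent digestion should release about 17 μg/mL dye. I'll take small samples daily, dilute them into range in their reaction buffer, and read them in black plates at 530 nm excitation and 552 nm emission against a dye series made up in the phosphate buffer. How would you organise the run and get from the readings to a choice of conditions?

Rhodamine 6G escapes as the surrounding PET is hydrolysed, so dissolved dye tracks digestion. A brightness difference between buffers would bias the comparison, but its carboxyl group is esterified and it remains the same cation from pH 6 to 8. Neither buffer appreciably quenches it, so your phosphate standards will serve for both.

Run all sixteen tubes together at one temperature and shaking speed, with equal enzyme doses in the reaction tubes. Take 10–20 μL at zero, a few times on the first day, then daily, and include standards and blanks on each plate.

Convert readings to concentration, correct for dilution and withdrawn volume, and subtract the matching enzyme-free control. Released dye divided by 170 μg gives the fraction digested.

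Fit an initial slope for each tube, ideally within the first 1–2% of digestion, since by 10% the roughly 9–18 mM acid released would have lowered the pH, especially in the phosphate. Compare the four slopes per buffer, with confidence intervals, and choose the faster condition. For most PET cutinases that will be pH 8.0.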